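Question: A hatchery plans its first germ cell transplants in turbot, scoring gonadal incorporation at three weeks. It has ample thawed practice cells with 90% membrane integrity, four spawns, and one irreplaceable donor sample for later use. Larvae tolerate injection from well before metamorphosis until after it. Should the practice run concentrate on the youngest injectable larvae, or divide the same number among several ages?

Model answer: Freezing damage is the obvious concern, but the cells are largely intact and would serve both designs equally.

What matters more is that the first design assumes a steady trend, with younger hosts always better because they reject less. When cells must join a developing organ, that organ may accept them only during a short interval. Success would then peak partway through development, and sampling one extreme could never reveal it.

Here the organ is the turbot gonad. Using only the youngest larvae could understate what the method can achieve, and commit the irreplaceable sample to poor hosts.

Choose several ages. In another flatfish, Senegalese sole, incorporation is about a quarter at the onset of metamorphosis (day 10 and 5.2 mm at 22 °C), and less than half that in younger or older larvae. The cause is unconfirmed, and neither the age nor the peak can be assumed for turbot. Inject larvae from every spawn before metamorphosis, at its onset, near its end and afterwards, keeping uninjected siblings for each. Score incorporation separately from survival, and reserve the valuable sample for whichever stage performs best.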